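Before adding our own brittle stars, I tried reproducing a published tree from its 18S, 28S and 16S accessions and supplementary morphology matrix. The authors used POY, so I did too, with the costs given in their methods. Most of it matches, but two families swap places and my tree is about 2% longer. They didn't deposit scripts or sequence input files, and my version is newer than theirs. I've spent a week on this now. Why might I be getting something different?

Most likely you divided the sequences differently. POY users commonly cut rRNA into fragments at conserved regions and discard ragged ends or ambiguous stretches, so the accessions alone don't recreate their input.

The quickest test is to enter their topology and score it with your data and costs. If it beats your tree, your search is falling short. If it also comes out about 2% above the published length, the inputs or scoring differ. Check these in order:

1. Match their trimming and fragment boundaries, using any reported primers and lengths. Untrimmed ends and partial sequences can add spurious indel costs.
2. Compare morphology weights, character ordering and gap opening costs. Morphology is often weighted to equal the indel cost, and published partition lengths can locate the mismatch.
3. Try their version and optimization method. Iterative pass usually gives shorter lengths than ordinary direct optimization, even on the same tree.
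4. If the search is at fault, run about 100 random additions with TBR, followed by ratcheting and tree fusing.

Email the authors now for their inputs and script, and give this one more day at most. If those families are weakly supported, the swap matters little. Document the difference, use your rerun as the baseline and add your brittle stars.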